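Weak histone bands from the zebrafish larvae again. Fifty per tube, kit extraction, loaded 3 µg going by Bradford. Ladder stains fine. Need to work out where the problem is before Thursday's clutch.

My best bet is that your 3 µg is mostly other protein, especially yolk in young larvae. Before Thursday, run leftover extract on a 15% gel beside 0.5, 1 and 2 µg of purified histones and stain with Coomassie. Include the extraction pellet boiled in SDS buffer, if you kept it.

- Strong larger bands with faint histones mean yolk carryover. Deyolk by pipetting in cold calcium-free Ringer's, and wash the nuclei twice before extracting.
- Histones in the pellet mean incomplete extraction. Homogenise with a pestle until no pieces remain, then extract overnight at 4 °C in about 50 µL of 0.2 N HCl.
- Little protein anywhere suggests lost nuclei and a misleading Bradford. Collect nuclei at 2,000 g for ten minutes, blank against the kit buffer, and load by band intensity.
- A smear below the histones suggests degradation, so work on ice with fresh protease inhibitors.

If the histones look strong and only a blot is weak, use 0.2 µm membrane, shorten the transfer and check the antibody against your standard.

When you harvest the new clutch, set aside 20 deyolked larvae and homogenise and boil them in 40 µL of SDS sample buffer. Loading 5 to 10 µL gives you a western sample that doesn't depend on the kit.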